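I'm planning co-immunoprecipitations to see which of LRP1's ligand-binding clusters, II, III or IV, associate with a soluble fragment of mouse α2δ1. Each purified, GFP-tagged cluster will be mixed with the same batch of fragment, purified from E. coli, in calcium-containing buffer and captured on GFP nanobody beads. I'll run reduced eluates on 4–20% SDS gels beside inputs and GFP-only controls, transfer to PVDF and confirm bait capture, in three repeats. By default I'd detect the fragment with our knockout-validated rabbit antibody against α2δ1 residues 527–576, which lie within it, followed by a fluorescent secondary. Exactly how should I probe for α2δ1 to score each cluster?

We need a signal that reports the α2δ1 fragment and cannot be confused with anything else in the eluate, so let's start with recognition. Residues 527–576 lie within the fragment, and reduced, denatured protein should expose that stretch. Bacterial expression removes glycosylation, but that is unlikely to matter to an antibody raised against a short sequence, and our input lanes will show directly whether it detects the fragment and where the band runs.

What else could appear at that position? In a conventional immunoprecipitation we would worry about the secondary detecting eluted IgG chains, but nanobody beads contribute none. Knockout validation does not exclude reactivity with E. coli proteins, although a contaminant would have to survive purification, match the fragment's size and bind a cluster in preference to GFP to mislead us. That is remote. Fragment sticking to the beads or tag is more plausible, and the GFP-only controls already measure it.

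Next we consider whether detection could favour one cluster. Every reaction receives the same batch of fragment, and SDS with reductant separates the partners, so a cluster cannot mask the epitope on the blot. Unequal bait recovery will show up when we confirm capture. We just need that bait signal to stay distinguishable from the prey, which a non-rabbit anti-GFP in a separate channel achieves if both are read on one membrane.

We are left with little risk of a detection artefact, so we go ahead with the default. We block the PVDF, probe with the rabbit anti-α2δ1 at its established dilution, and detect with the fluorescent anti-rabbit secondary, imaging below saturation. A cluster scores as associating when its bait is captured and the band matching the input fragment is consistently enriched over GFP alone across the three repeats.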